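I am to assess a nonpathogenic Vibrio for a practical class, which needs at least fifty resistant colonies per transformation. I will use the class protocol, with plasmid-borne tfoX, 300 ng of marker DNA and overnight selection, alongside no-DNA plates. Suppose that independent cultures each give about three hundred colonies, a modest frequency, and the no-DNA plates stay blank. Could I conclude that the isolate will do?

Spontaneous resistance is the obvious worry, but blank no-DNA plates would dispose of it.

What catches my eye is that I am activating one arm of a pathway that has two. Tests like that can sell an ability short. With tfoX alone, a Vibrio can fall over 100-fold below its capacity, probably for lack of the second regulator, QstR. If colonies were too few, I would try co-expressing qstR before deleting the nuclease gene dns.

But that error could only mislead me here by making an adequate strain fail. Mine would pass sixfold under the very protocol the students will use, and untapped capacity cannot undo a pass.

I could therefore accept the isolate with the existing plasmid. I would record resistant colonies per viable cell as its frequency under tfoX induction, and prepare the class stocks.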